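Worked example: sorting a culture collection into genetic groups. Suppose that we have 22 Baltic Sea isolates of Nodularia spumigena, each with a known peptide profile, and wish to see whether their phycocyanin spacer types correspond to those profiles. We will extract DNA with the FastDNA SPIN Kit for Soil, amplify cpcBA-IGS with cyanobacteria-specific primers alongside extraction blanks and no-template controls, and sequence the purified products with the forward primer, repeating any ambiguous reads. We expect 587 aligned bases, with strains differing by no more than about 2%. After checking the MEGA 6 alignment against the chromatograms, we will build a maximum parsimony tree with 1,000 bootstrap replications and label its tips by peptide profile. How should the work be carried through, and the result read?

I picture a filament being harvested, waiting in a tube and then being broken by beads. It may change its gene expression and peptide output along the way, but its spacer sequence stays the same. Bead beating should open it well, and moderate shearing hardly matters for a target of about 600 bases. Accompanying heterotrophic bacteria lack the phycocyanin genes, so the molecule I read should be the one I want.

My first question is whether parsimony could impose groups that another method would not. A 2% difference across 587 bases is about 12 sites at most. Parsimony goes wrong mainly when long branches accumulate repeated changes at the same sites, which should be rare here. Distance and likelihood methods should recover the same main groups, differing only at weakly supported nodes. I can also read the spacer types directly from the alignment without any tree.

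With so few differences, could a miscalled base create a type? It could in a single forward read, but checking chromatograms and repeating ambiguous reads addresses that. I would look especially at changes unique to one isolate and treat persistent double peaks as a possible mixed culture.

I would carry out the work as planned, confirming clean blanks, trimming primers and poor ends, tabulating the variable sites and grouping identical sequences. I would then build the bootstrapped tree, collapse poorly supported branches and add the peptide labels. I expect a few closely related types, with modest support wherever a split rests on one or two sites. If peptide profiles sort with those types, the spacer is a useful marker for them in this collection. If they are mixed, it does not predict them. Either result describes one locus, so identical spacers need not mean identical genomes.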